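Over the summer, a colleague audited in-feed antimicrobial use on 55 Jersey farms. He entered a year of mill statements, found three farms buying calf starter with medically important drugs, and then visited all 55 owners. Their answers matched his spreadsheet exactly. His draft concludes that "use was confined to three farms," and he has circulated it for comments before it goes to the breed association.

The records support only "at least three." Premix bought from a veterinarian never reaches a mill statement, and owners may omit it when interviewed, so the visits cannot clear the other 52 farms. Such omissions could hide roughly half the users, although the size is poorly established. He should obtain prescriptions and sales from each farm's veterinary practices, match them against deliveries in both directions, and recount every farm with a purchase or reported use. Prescriptions filled by neither mill nor clinic belong in a separate list. Until then, the draft should name this unchecked route.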